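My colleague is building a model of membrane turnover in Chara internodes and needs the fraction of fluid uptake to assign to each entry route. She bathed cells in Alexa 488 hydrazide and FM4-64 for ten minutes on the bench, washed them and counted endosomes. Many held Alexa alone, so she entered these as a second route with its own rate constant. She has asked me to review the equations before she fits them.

The second route needs testing before any fitting. The wall may delay the dyes unequally, so vesicles from one route can look single-labelled after a brief warm pulse. She should load both dyes together on ice for 45 minutes, letting them cross the wall while endocytosis is stopped, then wash cold and warm the cells. If Alexa-only endosomes become rare compared with warm loading at the same chase time, they probably reflect staining or detection and cannot justify another rate constant. The wall explanation is unproven, so this comparison should guide the model.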